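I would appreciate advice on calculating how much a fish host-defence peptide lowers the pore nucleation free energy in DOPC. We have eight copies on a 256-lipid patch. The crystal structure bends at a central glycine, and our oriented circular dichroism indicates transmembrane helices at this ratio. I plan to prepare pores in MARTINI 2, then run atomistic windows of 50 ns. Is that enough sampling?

It can be, provided the peptides arrive in the right conformation. Declare the entire chain helical in MARTINI, glycine included, to match your dichroism. Treating that residue as a turn lets both ends point toward one leaflet while the middle dips into the pore. Such U shapes stabilize pores less and can last microseconds. Your curve could settle tens of kJ/mol too high, and doubling the window length would hardly help.

Start all eight copies on one leaflet, pull the nucleation coordinate to 0.7 over 50 ns, and allow 5 µs for lining. Move on to 1 in roughly 0.1 steps of 500 ns each. Give every extracted window another 500 ns before backmapping, after which the glycine can flex naturally. Analyze the final 40 ns of each atomistic window, using three separately prepared replicas and bare DOPC.

This default has not worked equally well for everyone. Test it by counting folded and spanning copies at both resolutions, and report a hinged preparation alongside it if your allocation permits.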